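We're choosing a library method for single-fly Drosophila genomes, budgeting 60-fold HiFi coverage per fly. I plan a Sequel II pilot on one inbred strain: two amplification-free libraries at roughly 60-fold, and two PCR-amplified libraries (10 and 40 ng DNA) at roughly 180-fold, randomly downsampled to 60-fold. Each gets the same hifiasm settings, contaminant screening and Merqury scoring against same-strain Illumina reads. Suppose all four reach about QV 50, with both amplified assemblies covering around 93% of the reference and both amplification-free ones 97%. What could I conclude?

The amplified libraries lose two-thirds of their reads before assembly, which might look like a handicap. However, a random 60-fold subset is statistically equivalent to sequencing that library to 60-fold in the first place, with the same expected read lengths, errors and coverage bias. Extra depth might rescue some poorly amplified regions, but your budget is 60-fold, so this is the right comparison.

You could conclude that, at your planned depth, both methods give similar consensus accuracy, about one error per 100 kb, while amplification-free libraries recover more of the genome. Four percentage points is roughly 5 to 6 Mb. The likely cause is uneven PCR amplification of repetitive or compositionally extreme sequence, which would leave QV untouched because QV scores only what was assembled. True differences between your strain and the reference affect all four assemblies alike.

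Two libraries per method is a small pilot, but the same shortfall at both 10 and 40 ng supports a method effect. Choose the amplification-free method wherever a fly yields enough DNA.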